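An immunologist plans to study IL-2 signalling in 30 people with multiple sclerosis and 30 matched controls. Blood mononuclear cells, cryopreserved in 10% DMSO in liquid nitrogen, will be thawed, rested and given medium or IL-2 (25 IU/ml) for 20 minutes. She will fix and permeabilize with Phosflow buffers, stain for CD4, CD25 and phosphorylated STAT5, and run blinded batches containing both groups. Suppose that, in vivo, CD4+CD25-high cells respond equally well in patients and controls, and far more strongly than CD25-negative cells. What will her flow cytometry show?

Your readout is antibody bound to tyrosine-phosphorylated STAT5, which does not itself identify the cytokine responsible. Residual signalling from IL-7 or other cytokines could give the same signal, perhaps more so in patients. However, that phosphorylation fades during washing and resting, and your medium wells reveal whatever remains. If the cells did not respond to IL-2, the stimulated and medium histograms would simply overlap.

Freezing is the more plausible way to hide a response. It can cost you some CD25-high cells and dim CD25 staining. To erase the contrast between subsets, though, it would have to largely disable the high-affinity receptor pathway, and viable, rested T cells generally retain that well. To create a group difference, it would have to harm patients' cells differently from controls' cells. Nothing here suggests that, and your mixed batches spread processing variation across both groups. A modest loss of signal shared by both is much more likely.

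You might also wonder whether the dose would activate everything. At 25 IU/ml you have roughly 100 picomolar IL-2, well above the approximately 10 picomolar dissociation constant of the CD25-containing receptor and well below the approximately 1 nanomolar value without CD25. The CD25-high cells should therefore be strongly engaged while CD25-negative CD4 cells are only weakly engaged, and 20 minutes catches phosphorylation near its peak.

You should see a clear IL-2-induced pSTAT5 shift in most CD4+CD25-high cells, a much smaller shift in CD25-negative cells, and low background in medium. Patients and controls should have overlapping distributions, with ordinary donor variation and no systematic difference. Absolute values may be somewhat lower than in fresh cells, but the pattern you have supposed in vivo should carry through.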